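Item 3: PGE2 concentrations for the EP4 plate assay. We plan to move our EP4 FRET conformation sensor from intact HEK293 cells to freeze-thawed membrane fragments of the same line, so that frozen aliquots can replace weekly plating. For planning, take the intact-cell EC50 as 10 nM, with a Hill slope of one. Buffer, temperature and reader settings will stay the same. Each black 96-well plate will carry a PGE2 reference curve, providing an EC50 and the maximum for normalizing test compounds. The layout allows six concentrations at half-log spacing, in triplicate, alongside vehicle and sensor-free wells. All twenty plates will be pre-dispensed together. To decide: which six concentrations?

Six half-log steps span only about 300-fold. Centered on 10 nM, they would run from roughly 0.6 to 180 nM, covering 5 to 95 percent of the response. That would serve for intact cells, but it leaves almost no room for the EC50 to move, and all twenty plates would share any mistake.

Keeping buffer, temperature and reader settings constant removes those sources of drift, but it does not preserve the receptor's environment. Breaking the cells removes GTP and ion gradients. Without GTP, agonist-bound receptor can remain coupled to nucleotide-free G protein in a high-affinity state, which could lower the EC50 substantially. How much depends on whether this sensor couples and how much G protein survives preparation. If coupling is lost, potency could instead fall. With an EC50 of 1 nM, the lowest well would already give nearly 40 percent response. At 100 nM, the highest would give only about 64 percent, compromising the maximum used to normalize every compound.

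Vehicle wells fix the baseline and sensor-free wells reveal background, but neither recovers a missed part of the curve. Wider spacing would help, but the layout specifies half-log steps. One membrane plate would settle the range at little cost compared with repeating twenty.

Hold the dispensing and first run a half-log PGE2 curve from 0.01 nM to 10 µM on a thawed aliquot of the actual membrane batch. Then use approximately 0.1, 0.3, 1, 3, 10 and 30 times the measured EC50, which puts the top point near 97 percent response. If the EC50 remains 10 nM, that means 1, 3, 10, 30, 100 and 300 nM. If it moves, shift the whole series with it.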